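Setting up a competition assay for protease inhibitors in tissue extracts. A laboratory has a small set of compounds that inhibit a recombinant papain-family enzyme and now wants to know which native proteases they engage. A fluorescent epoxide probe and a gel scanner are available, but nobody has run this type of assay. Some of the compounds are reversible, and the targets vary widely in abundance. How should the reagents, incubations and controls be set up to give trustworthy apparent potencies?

Preincubate the extract with each compound, then give a short probe pulse that labels only a small fraction of each target. This matters because an irreversible probe eventually outcompetes a reversible inhibitor, making it look weaker than it is.

Prepare extract at about 1 mg/ml in 50 mM sodium acetate pH 5.5 with fresh 2 mM DTT and no protease inhibitors. First test 0.1, 0.3 and 1 µM probe for 2, 5, 10 and 30 minutes at a fixed temperature. Choose conditions where the bands of interest are still rising approximately linearly, ideally below a third of their plateau. Fast and slow targets may need separate pulses.

If nonspecific bands obscure the scarce targets and the probe is an ethyl ester, as standard Cy5-DCG-04 is, try the free acid, which can be more selective in extracts. Incubate 100 µM probe in 10 mM NaOH and 10% DMSO for one hour just before use. Individual proteases may prefer either form, so compare both with and without E-64, then set the pulse using the form you will keep.

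For competition, use eight to ten concentrations spanning roughly 1 nM to 30 µM, with DMSO constant at 1 to 2%. Preincubate for 30 minutes, add probe in a small volume, and stop with reducing SDS sample buffer and immediate heating. Stagger additions so every tube gets the same pulse, and do not dilute or wash beforehand, since reversible compounds will dissociate.

Each gel needs duplicate vehicle lanes, a lane without probe and a 20 µM E-64 lane to define nonspecific signal. Recombinant enzyme spiked into extract makes a useful positive control. Scan at two unsaturated settings to cover strong and weak bands, check loading by protein stain, and fit each band separately across three independent experiments.

Two checks make the values trustworthy. Halve the probe pulse, and if the IC50 falls, shorten it further or use less probe. Then dilute the extract threefold, and if the IC50 falls again, abundant enzyme or nonspecific binding is depleting the compound. Comparing 15 and 60 minute preincubations also reveals slow or covalent inhibition.

Report apparent IC50 values with these conditions. A curve that plateaus partway may indicate two enzymes in one band, so confirm important identities by immunodepletion or mass spectrometry. If a rapidly reversible compound shows no competition, check it with a fluorogenic substrate before calling it inactive.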